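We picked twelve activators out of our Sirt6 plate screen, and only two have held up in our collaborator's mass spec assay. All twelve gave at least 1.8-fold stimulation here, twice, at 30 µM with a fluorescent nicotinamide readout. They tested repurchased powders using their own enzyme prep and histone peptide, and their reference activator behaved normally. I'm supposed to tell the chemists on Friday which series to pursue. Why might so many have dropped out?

Most likely, many of the ten are artefacts of the fluorescent readout. Interference repeats just as well as real activation, and two confirmed out of twelve is a respectable yield. The working reference activator makes a general failure of your collaborator's assay unlikely.

These are the causes I'd consider, in order.

- The compounds may fluoresce or enhance the detection step. Test each at 30 µM without Sirt6, with and without a nicotinamide spike matching your usual signal. Also add compound after stopping a normal reaction, when any apparent stimulation must be interference.
- Your screening stocks may differ from the powders, through impurities, metals or degradation. Compare them side by side in your assay, and drop anything active only as the old stock.
- Activation may depend on substrate or conditions. Sirt6 activators can stimulate deacetylation while inhibiting demyristoylation, and those that lower Km disappear at saturating substrate. Compare acyl group, sequence, labels and concentrations, then try their peptide under their conditions.
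- The extra nicotinamide may come from NAD+ hydrolysis, by Sirt6 or a contaminant, which peptide mass spec would miss. Stimulation without peptide points to this.
- The compounds may rescue your enzyme from sticking or unfolding. Try 0.01% Triton X-100 and, if possible, their prep.

Before Friday, I'd run one plate covering the interference controls, omission of peptide and detergent, plus the powders if you can get them. If your collaborator has time, send your own quenched reactions for mass spec, which directly tests whether your extra signal represents deacylated peptide.

Tell the chemists to pursue the two confirmed series, with a larger commitment depending on mass spec dose responses from about 1 to 100 µM, solubility checks and a few close analogues. Rank them on EC50, maximal activation and chemical tractability, then seek evidence of direct binding and activity on nucleosomes. Park the other ten, reviving one only if fresh powder increases deacylated product on a substrate you care about.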